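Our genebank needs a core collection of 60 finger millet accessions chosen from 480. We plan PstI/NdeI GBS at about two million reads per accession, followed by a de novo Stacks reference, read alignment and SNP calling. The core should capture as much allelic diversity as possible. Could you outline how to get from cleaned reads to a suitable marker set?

The step to change is the merging of loci across accessions. In some finger millet PstI/NdeI libraries, cstacks starts losing shared tags at around a million reads per sample, and the deeper tags are the ones that disappear. Your design is in that range. Merging with ustacks removes this decline and keeps nearly all the tags cstacks would give you.

1. Assemble each accession separately with ustacks.
2. Write all the consensus sequences to a single artificial FASTQ, with accession numbers in the record names and dummy qualities.
3. Feed this to ustacks with -m 1, so that a single consensus sequence can form a stack. One mismatch is a workable opening value for a low-diversity inbreeder. As the crop is allotetraploid, tune it to unite alleles without joining the A and B subgenome copies.
4. Merge a subset with both programs, including the deepest and most divergent accessions and matching the mismatch and presence settings. If the counts are close, either is fine. If ustacks adds many tags while recovering nearly all the others, screen the additions for repeats and excess heterozygosity. In finger millet they are no more repetitive than other tags, but their genotypes have yet to be validated.
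5. Retain tags occurring in at least 50% of accessions.
6. Compare these all against all with blastn, and keep one from each group that is at least 98% identical. Do not skip this, because redundant tags hide SNPs. At 50% presence, an uncollapsed finger millet cstacks reference can conceal over half of them, although you may gain less after a ustacks merge.
7. Align the reads and call SNPs.

References filtered at 50% and 70% can each reveal SNPs that the other misses. Since you want broad allele coverage, repeat steps 5 to 7 at 70%, pool the calls without duplicates, and select your 60 accessions from the combined set.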